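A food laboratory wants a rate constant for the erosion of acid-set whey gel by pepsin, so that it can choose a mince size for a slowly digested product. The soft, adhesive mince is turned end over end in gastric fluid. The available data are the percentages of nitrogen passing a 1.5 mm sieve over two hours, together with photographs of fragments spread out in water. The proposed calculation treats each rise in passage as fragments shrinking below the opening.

First photograph undisturbed digest in its own fluid, measuring everything that moves together on tilting as one object. The reason follows from how passage arises.

A sieve acts on whole objects. Suppose n fragments, each of projected area a, adhere side by side. Each has diameter d = 2√(a/π), but their clump has area na and equivalent diameter D = 2√(na/π) = d√n. Four 1 mm fragments therefore make a 2 mm object, which a 1.5 mm sieve can retain. Spreading them in water resets n to one and hides this.

Passage can thus rise because d falls through erosion or because n falls through separation. Fitting erosion alone credits pepsin with both.

To distinguish them, disperse the photographed sample, image it again, and calculate R = intact/dispersed area-weighted median diameter. Values above one, beyond replicate scatter, suggest clumps. If R declines while dispersed size holds steady, do not fit that rise in passage as erosion. Check hydrolysis by measuring free amino groups.

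Real clumps overlap and deform, and R is unvalidated, so pilot it against a nonsticky control.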